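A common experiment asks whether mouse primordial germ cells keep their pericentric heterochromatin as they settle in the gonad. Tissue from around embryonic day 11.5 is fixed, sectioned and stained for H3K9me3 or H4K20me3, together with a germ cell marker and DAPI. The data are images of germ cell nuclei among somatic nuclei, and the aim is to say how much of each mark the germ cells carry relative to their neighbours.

Fluorescence above background is roughly the amount of a mark multiplied by the fraction that is detectable after preparation. Therefore:

Observed germ/soma ratio ≈ true ratio × (germ cell detectability / somatic detectability).

Reading the image directly assumes that the last factor is one. After routine fixation at day 11.5, it can be so small that a retained mark looks absent. Bright neighbours only show that somatic detectability is good. Altered epitope availability is the suspected cause, though this is unproven. Extra fixation preserves the germ cell signal, whereas citrate retrieval alone does not prevent false H4K20me3 loss. The procedure follows from this.

1. Fix tissue for three hours in ice-cold 4% paraformaldehyde. Cut cryosections, since H3K9me3 is unreliable in paraffin, then thaw them and wash in PBS.
2. **Raise detectability by post-fixing the slides for 30 minutes at 37 °C**, reasonably in 4% paraformaldehyde. Rinse in PBS and omit heat retrieval.
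3. Expose any dependence on fixation by giving another slide only ten minutes at room temperature.
4. Block for 30 minutes at room temperature in PBS with 2% BSA and 5% donkey serum. Incubate overnight at 4 °C with antibodies against the mark and OCT4, then add secondaries and DAPI.
5. Because the section evidence is limited and qualitative, obtain an independent estimate from spreads. Digest fresh pooled gonadal regions in a trypsin-like enzyme for six minutes at 37 °C and wash in PBS with 5% serum. Dry the cells slowly on slides covered with 1% paraformaldehyde and 0.15% Triton X-100 at pH 9.2, then stain.
6. At identical imaging settings, compare mean intensities across whole nuclei and in above-background regions coinciding with dense DAPI. Small foci alone prove nothing, because germ cell pericentromeres cluster less.

Conclude that a mark is lost only when both preparations agree. Expect somewhat reduced H3K9me3 and clearly reduced but detectable H4K20me3.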